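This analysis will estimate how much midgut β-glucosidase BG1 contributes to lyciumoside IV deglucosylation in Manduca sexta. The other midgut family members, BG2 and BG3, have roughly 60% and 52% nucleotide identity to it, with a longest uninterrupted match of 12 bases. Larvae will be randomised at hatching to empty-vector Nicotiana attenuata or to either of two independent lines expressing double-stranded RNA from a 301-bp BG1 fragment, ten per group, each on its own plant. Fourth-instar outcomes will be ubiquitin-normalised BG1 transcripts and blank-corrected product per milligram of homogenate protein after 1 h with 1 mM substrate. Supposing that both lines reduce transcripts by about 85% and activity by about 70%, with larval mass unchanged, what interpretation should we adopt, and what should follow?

Attributing the lost activity to BG1 first requires that the double-stranded RNA spare its relatives. Silencing generally needs near-perfect pairing over roughly 19 to 21 bases, so a longest match of 12 makes substantial knockdown of BG2 or BG3 unlikely. The two plant lines share one fragment and cannot exclude this, although their agreement argues strongly against an insertion effect. Unchanged larval mass also makes general gut damage, or a large shift in ubiquitin or total protein, an unlikely explanation.

The homogenate brings more than larval enzyme to the assay. Leaf residue can contribute plant glucosidases, protein, lyciumoside IV and preformed product, while buffer and incubation could permit some spontaneous hydrolysis. However, the glycoside should be fairly stable for an hour under mild conditions, and suitable blanks remove chemical background and existing product. Both groups eat essentially the same leaf, so any surviving plant enzyme would add activity to both and shrink the percentage reduction. It could not plausibly create a 70% fall.

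The single endpoint could also compress the difference if control homogenates consume much of the 1 mM substrate or lose rate through product inhibition. This would matter if conversion went well beyond roughly 10 to 20%, which the measured product will reveal. It would again make the estimate conservative, leaving BG1 the main contributor.

The appropriate interpretation is that BG1 supplies most of the midgut's lyciumoside IV deglucosylating activity, about 70% or more under these assay conditions. If enzyme abundance tracks transcript, 0.70 divided by 0.85 gives a rough share of 80%. The remaining activity may come from residual BG1 as well as other enzymes. The work should proceed as planned, followed by measurement of substrate and product in gut and frass to establish the contribution in feeding larvae, with BG2 and BG3 transcripts checked in the existing cDNA.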